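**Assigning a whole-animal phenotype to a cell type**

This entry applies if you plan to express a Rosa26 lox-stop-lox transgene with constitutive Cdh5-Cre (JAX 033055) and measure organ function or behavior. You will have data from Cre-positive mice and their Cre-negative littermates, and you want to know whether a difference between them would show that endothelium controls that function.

**Action.** Repeat the experiment with the same allele crossed to Tie2-Cre (JAX 008863) whenever sensory neurons could affect the measurement. Keep treatment identical, and verify vascular transgene activity in both crosses.

**Reason.** Besides endothelium, this Cdh5-Cre targets nearly all nodose and lumbar dorsal root ganglion (DRG) neurons. Cre-negative controls lack expression in vessels and neurons alike, so they cannot separate the two. Tie2-Cre reaches arteries without detectable expression in DRG neurons. These patterns are known for Rosa26 HyPer-DAAO in C57BL/6 mice and need checking with other alleles.

**Is the second cross certain to settle it?** No. It isn't established that Tie2-Cre spares nodose neurons, and either driver can target blood cells. For an organ with vagal sensory input, stain nodose sections from untreated adults for the transgene, NeuN and an endothelial marker, alongside Cre-negative, allele-positive tissue.

**Decision.** Pursue neurons if only Cdh5-Cre produces the phenotype, allowing that vessels may contribute. If both drivers produce it and Tie2-Cre spares the relevant neurons, report support for an endothelial origin.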